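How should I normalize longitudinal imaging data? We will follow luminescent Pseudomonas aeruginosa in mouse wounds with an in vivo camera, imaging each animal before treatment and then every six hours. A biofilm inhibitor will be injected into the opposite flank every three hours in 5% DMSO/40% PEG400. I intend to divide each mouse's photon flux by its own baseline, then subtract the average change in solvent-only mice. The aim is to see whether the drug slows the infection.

Baseline normalization followed by control subtraction is the standard approach, but it assumes the solvent leaves enough infection for the drug to act on. Yours may not. Ordinary formulation levels of PEG400, including 40%, inhibit P. aeruginosa, and with 5% DMSO it can cut organ burden and inflammation from a distant site. Your baseline precedes that exposure, and if both curves flatten afterwards, subtraction makes a useful drug look idle.

Select a carrier for its lack of activity. Begin with 10–20% w/v sulfobutylether-β-cyclodextrin in sterile water and add dry inhibitor. Check pH and tonicity, sterile-filter, and verify strength and stability.

Test the empty carrier on your reporter strain in nutrient-matched cultures, reading both growth and light. Then image infected mice given carrier or equal-volume saline every three hours, and confirm with terminal colony counts. Evidence for masking is sparse and may not transfer to wound imaging, so this pilot is your test. If the curves separate only slightly compared with the expected drug effect, keep both arms and analyze log flux over time.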